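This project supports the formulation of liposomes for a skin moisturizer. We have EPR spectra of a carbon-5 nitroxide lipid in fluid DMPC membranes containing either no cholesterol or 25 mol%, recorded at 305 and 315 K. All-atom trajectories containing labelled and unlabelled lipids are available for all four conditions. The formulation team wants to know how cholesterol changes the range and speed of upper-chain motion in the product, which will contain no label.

The primary outcomes will be host order and host correlation time, estimated separately. In fluid DPPC simulations, cholesterol tends to order the upper chain strongly while barely changing its time, although the nitroxide slows roughly twofold. Borrowing the probe's ratio would therefore exaggerate slowing. A cone model with constant diffusion would instead predict acceleration, because it omits the slower diffusion that offsets confinement. Evidence across laboratories is mixed and DMPC may differ, so the analyst must test this pattern at both temperatures.

1. Define unit axes u from the cross products of the probe's two N–C bonds and the host's two C–H bonds at sn-2 carbon 5. Do not substitute a single C–H bond.
2. Compute C(t) = ⟨P2(u(0)·u(t))⟩ across molecules and time origins.
3. Verify a plateau, then fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².
4. Tabulate order S and effective time wτ1 + (1 − w)τ2 for each species and condition, without a shared conversion factor.
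5. Compare converged predicted spectra with the EPR data. Treat host times as provisional until tested against NMR relaxation.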